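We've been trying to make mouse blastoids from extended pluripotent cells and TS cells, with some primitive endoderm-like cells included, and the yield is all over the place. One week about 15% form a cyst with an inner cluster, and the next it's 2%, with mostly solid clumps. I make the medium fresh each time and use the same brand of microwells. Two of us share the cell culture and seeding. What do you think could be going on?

My best bet is the starting state of the cells, especially the TS cells, since they have to build the cyst. I'd check these in order:

1. The cultures may differ on seeding day. Crowded or partly differentiated TS cells cavitate poorly. Fix the passage range, split density and harvest day for all three populations, deplete any feeders, and keep endoderm induction timing constant.
2. You may be seeding differently. Too few TS cells, or too many EPS cells, favours solid clumps. Agree on dissociation time, strain the cells, count live ones and remix just before dispensing. Photograph the microwells after settling to check actual loading.
3. Fresh medium can still contain tired stocks. Use single-use aliquots of FGF4, CHIR and any cAMP analogue, and keep to one lot of serum or B27.

First, sort your past yields by operator, passage and reagent lot. Then, using one batch of medium, each prepare cells from the same cultures and seed both your own suspension and your colleague's. If yield follows the suspension, suspect harvesting or counting, and if it follows the person seeding, suspect loading. Score blind on the same day after seeding.

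If you both do badly, compare new reagent stocks and an early TS vial separately. Include TS-only microwells each run, because poor cyst formation there points to the TS cells or medium.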